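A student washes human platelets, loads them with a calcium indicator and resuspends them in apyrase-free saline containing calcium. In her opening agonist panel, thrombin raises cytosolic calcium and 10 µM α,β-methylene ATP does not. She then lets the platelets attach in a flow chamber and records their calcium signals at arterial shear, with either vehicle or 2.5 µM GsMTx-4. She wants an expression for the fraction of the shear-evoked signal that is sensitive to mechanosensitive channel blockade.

Start by writing the baseline-subtracted vehicle signal as a simplified sum, C = M + P + R. Here P depends on the ATP-gated channel P2X1, M is what GsMTx-4 removes independently of P2X1, and R is the remainder.

At 2.5 µM, the peptide also removes about 40% of a P2X1 calcium response. The treated signal is therefore G ≈ 0.6P + R, giving C − G ≈ M + 0.4P. That extra term inflates the estimate wherever P2X1 stays functional, as in whole blood or platelets protected by apyrase. Such preparations need 1 µM NF449 on both sides of the comparison.

These platelets, however, have no apyrase and do not respond to α,β-methylene ATP. Their P2X1 is already desensitised, so P = 0 and C − G = M.

She can therefore use the ordinary expression, 100 × (1 − G/C), for each donor, without adding NF449. It gives the P2X1-independent, GsMTx-4-sensitive percentage of the vehicle signal. Identifying the channel responsible would require genetic evidence.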